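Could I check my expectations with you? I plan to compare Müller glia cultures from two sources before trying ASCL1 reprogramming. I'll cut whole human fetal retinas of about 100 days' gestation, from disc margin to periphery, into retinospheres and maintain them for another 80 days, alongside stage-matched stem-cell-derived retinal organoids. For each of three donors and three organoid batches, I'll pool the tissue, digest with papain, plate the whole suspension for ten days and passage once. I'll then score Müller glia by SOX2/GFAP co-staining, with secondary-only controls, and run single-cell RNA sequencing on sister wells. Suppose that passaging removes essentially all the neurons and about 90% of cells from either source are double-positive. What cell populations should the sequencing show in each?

I'd expect mostly Müller glia from the organoids, but Müller glia plus a separate astrocyte population from the fetal tissue, with perhaps some progenitors in both. I'm thinking about where retinal astrocytes originate. They migrate in from the optic nerve, and by 100 days they should be around the disc margin you're including. Retinal organoids generally lack that source. Astrocytes can divide and survive passaging, and they express both SOX2 and GFAP, so your matching 90% scores would hide them. I can't predict their share, but look for a PAX2-positive cluster low in RLBP1 and VSX2. Before comparing reprogramming, I'd add PAX2 staining and use peripheral retina, which astrocytes reach later.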